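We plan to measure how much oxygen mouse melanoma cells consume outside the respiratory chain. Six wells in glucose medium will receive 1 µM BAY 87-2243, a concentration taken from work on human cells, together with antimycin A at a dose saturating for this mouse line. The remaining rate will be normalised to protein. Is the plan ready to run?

Model answer: One concentration has been imported from a different system, and such imports assume a likeness that may not exist. A watering rule suited to artificial soil can leave earthworms parched in natural soil, whose fine pores hold water more tightly.

Here, 1 µM may well leave complex I largely active, since mouse melanoma cells can need twenty times as much. However, electrons from complex I must cross complex III to reach cytochrome oxidase, and antimycin closes that route. Underdosing cannot restore respiration.

An experiment that relied on the complex I inhibitor would need the lowest dose abolishing uncoupled respiration in these cells, with knockouts to establish specificity. This measurement relies on antimycin. Run it as written, and report the remaining rate as oxygen consumption outside the chain.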